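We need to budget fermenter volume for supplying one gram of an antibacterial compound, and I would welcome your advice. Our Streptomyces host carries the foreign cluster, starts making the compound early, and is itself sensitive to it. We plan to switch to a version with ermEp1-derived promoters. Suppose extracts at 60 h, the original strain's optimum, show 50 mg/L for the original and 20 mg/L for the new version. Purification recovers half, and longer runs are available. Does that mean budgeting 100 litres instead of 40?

Those volumes are correct for a 60 h harvest, but that hour was chosen for the original strain. Your new strain might have much of its production still ahead. With a self-toxic product and an early-starting cluster, ermEp1 derivatives can postpone production and sustain it for days past the parent's peak. The evidence comes from a few pamamycin clones of Streptomyces albus, so treat it as a possibility to test before committing money.

Set up both strains in triplicate with matched inocula in your intended medium. Follow product and biomass from inoculation to 96 h at 12 h intervals, including an extra point near 18 h. The early samples matter because your shift could go either way. Continue any culture that is still accumulating product.

If the curves differ, start by trying each strain's own best harvest. Then calculate litres as 1,000 mg divided by (0.5 × the titre in mg/L at that harvest), and include the cost of any extra days.

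Hold the 100-litre booking until you have the curves, and budget from the harvest you will actually use.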